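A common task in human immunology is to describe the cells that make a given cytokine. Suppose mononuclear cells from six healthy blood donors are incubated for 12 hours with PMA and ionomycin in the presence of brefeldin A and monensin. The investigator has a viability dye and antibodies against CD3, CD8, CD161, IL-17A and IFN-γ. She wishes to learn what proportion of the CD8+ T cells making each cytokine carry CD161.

Although CD161 is a surface receptor, in this experiment it should be stained after permeabilization. Strong stimulation sharply lowers the amount on the membrane, apparently because the protein moves inside. Antibody applied to intact cells therefore misses many responders and gives too low a proportion. Opening the cells recovers at least part of the signal.

Begin by reserving unstimulated cells from every donor, and carry them through the same procedure. Apply the viability dye and stain surface CD3 and CD8. Next, fix, permeabilize and block Fc receptors. The CD161 clone DX12 works after a Foxp3/transcription factor buffer set, whereas other combinations need validation. Incubate with anti-CD161, anti-IL-17A and anti-IFN-γ together in permeabilization buffer for 30 minutes at 4°C. Wash twice in that buffer and acquire.

Draw gates from permeabilized fluorescence-minus-one controls, and inspect a CD161-negative population in the sample for nonspecific binding. For each cytokine, divide the number of CD161+ cytokine-positive CD8+ T cells by the number of all CD8+ T cells positive for that cytokine. Report the value as combined surface and intracellular CD161.

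The evidence for this procedure is narrow, and the size of the undercount should be measured locally. In a few donors, stain stimulated and unstimulated cells for CD161 either before fixation or after permeabilization. For each order, calculate retention as the stimulated CD161+ frequency divided by the unstimulated frequency. Later staining should move retention toward one. If it remains low, examine cell death and shorten the stimulation. Unstimulated cells should give similar frequencies either way. A fall after permeabilization suggests epitope damage, and a rise suggests background or an existing intracellular pool.

The recovered signal may include new protein trapped by the transport inhibitors. Questions about which cells bore CD161 before activation therefore require sorting beforehand. IL-17A must also be measured directly, because CD161 predicts it poorly after this stimulus.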